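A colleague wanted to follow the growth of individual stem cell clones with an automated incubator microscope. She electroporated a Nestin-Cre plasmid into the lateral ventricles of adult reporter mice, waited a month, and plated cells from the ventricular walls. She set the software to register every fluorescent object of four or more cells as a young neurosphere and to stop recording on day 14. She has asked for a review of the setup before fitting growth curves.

These curves are unlikely to describe stem cell clones. Plasmid delivered from the adult ventricle labels mostly cells in the ependymal layer and essentially none of the sphere-forming lineage. Switching from Nestin to GFAP or CAG, or doubling the wait, should not be expected to help.

The software settings would conceal the problem. Electroporated cells form clusters that stall at five to ten cells, are most numerous around day 14, and have almost gone by day 28. She would count them as spheres and stop recording before they declined.

She should obtain her clones from GFAP-CreERT2 reporter mice given tamoxifen, bearing in mind that deeper astrocytes also recombine. A pilot of about three mice will give p, the labeled fraction of full-sized spheres. The number of mice required is then desired clones divided by (p × spheres per mouse).

This expectation rests on one electroporation protocol, so she can check her own. She should confirm delivery in parallel sections, preset a size cutoff well above ten cells, image through day 28, and passage apparent positives from duplicate wells.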